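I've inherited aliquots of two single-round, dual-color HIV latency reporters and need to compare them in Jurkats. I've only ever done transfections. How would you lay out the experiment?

I'd compare them side by side at matched, low infection rates, measuring the latent fraction and how well it reactivates. Get the maps first: usually one color reports LTR activity and the other marks infection through a constitutive promoter. If that cassette sits in env, between the tat/rev coding exons, it can deplete Tat and Rev and create artificial latency. This may not hold for every construct, so check by transfecting each plasmid alongside its parent and measuring spliced tat/rev relative to gag by RT-qPCR. Also check whether you have plasmid or virus. Plasmid needs sequence verification and packaging, which a vector core can do. You'll need biosafety approval, typically BSL-2 or 2+ (stricter for an infectious parent), and someone to supervise your first transduction.

Titer each stock on your Jurkats with a threefold dilution series, reading by flow on day three or four. Choose doses giving about 5 to 15% fluorescent cells, since double infections supply extra Tat and let an active provirus hide a silent one. Keep single-use aliquots at minus 80°C, because refreezing costs titer.

For the comparison, transduce about 200,000 cells per well in triplicate, replace the medium the next day, and read on days four and seven. Include untransduced cells, single-color controls, a viability dye and a reverse transcriptase inhibitor control to reveal fluorescence carried over from the stock. Fix in 2% paraformaldehyde for 30 minutes, or as your local protocol requires. The latent fraction is cells showing only the constitutive color divided by all fluorescent cells. It tends to fall as dose rises, so plot it against total infection. Report cells with only the LTR color too, since many of these suggest that the infection marker is unreliable.

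Around day five, split each culture into DMSO, 10 ng/mL TNF-alpha, and 10 ng/mL PMA with 1 µM ionomycin, and read 24 hours later. J-Lat cells make a handy positive control. Stimulation can also reveal infected cells that looked negative, so track the total fluorescent percentage. If you have approved live sorting, stimulating sorted latent cells gives a cleaner answer.

Repeat on three separate days, and favor the reporter with clearly separated populations, preserved tat/rev expression and reproducible induction over DMSO.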